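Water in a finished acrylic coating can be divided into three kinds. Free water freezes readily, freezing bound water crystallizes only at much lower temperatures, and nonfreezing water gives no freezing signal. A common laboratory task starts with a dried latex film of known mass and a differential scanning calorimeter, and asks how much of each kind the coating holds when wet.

Most beginners seal dry film with water and rely on thermal cycling to mix them. Penetration is probably too slow for this, so the freezing bound peak can be missing and total bound water can fall short by as much as half. Instead, weigh the dry film, immerse it in excess deionized water for seven days, and only then load the pan. On cooling, look for freezing bound water around −40 to −50 °C. Few formulations underpin this timing, so follow uptake by weighing, and soak longer if that peak is absent.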